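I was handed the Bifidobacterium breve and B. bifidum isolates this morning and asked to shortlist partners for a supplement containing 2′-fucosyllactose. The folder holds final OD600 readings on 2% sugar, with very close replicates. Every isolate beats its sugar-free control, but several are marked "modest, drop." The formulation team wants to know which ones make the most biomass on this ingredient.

What would I need before dropping one? I would need its best yield, and these readings cannot give me that. Final biomass can peak well below 2% and then fall, possibly by nearly half. Close replicates would simply repeat the underestimate.

So I will grow the candidates and a known utilizer on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with identical inocula and medium strength, plus lactose and sugar-free controls. I want biological triplicates followed for about 72 hours, since a second growth phase could follow an early plateau.

Then I will plot blank-corrected final OD against concentration and confirm each peak in a fresh run. My table will show both ODs, their concentrations, any change of grade, and the shortfall, 1 − (OD at 2% / peak OD).

Could I just double the old numbers? No, the evidence for this decline is slim, and these species may behave differently. Nor will I write "acid-limited" beside anything yet. A simple acid ceiling should flatten the plot, and I have no plot until I run the series.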